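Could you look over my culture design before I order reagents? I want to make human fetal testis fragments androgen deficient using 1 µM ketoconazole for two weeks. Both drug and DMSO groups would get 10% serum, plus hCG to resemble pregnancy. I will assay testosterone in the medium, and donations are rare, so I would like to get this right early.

Spend a few fragments testing that hCG first. There are hints, though little firm evidence, that it can leave you without clear suppression. In serum-containing medium lacking it, your dose lowers testosterone even in second-trimester tissue.

Since labs disagree, divide tissue from at least three fetuses among DMSO, ketoconazole, DMSO plus hCG, and ketoconazole plus hCG, with replicates. Assay early and late medium separately, and express suppression as a percentage of the corresponding control. If hCG blunts it and your controls go on secreting unaided, take hCG out of the main experiment.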